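When does a small difference mean a small effect? Psychologists measure learning by how much people slow down when a practised sequence of key presses is replaced. People start adjusting within a few repetitions, however, so averaging the whole test period probably understates the initial disruption.

Pharmacologists can find that a drug releasing carbon monoxide works in mice without measurably raising the gas in the target organ. The tissue's own large, variable supply probably swamps the brief addition. In both cases, the measurement includes much besides the thing that changed.

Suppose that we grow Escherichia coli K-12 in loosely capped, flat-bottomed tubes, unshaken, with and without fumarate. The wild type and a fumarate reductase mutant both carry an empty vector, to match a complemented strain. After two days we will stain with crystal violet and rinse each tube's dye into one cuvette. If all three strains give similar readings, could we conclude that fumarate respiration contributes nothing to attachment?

This reading also merges distinguishable parts, and any part that stays constant pulls a fold change toward one. The oxygen-starved bottom, where fumarate should matter, corresponds to the first repetitions or the added gas. The ring at the air–liquid boundary corresponds to the later repetitions or the natural supply. Similar totals could therefore lead us to dismiss a real contribution. Unlike gas in an organ, though, these parts lie in different places and can be inspected individually.

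In Shewanella, an anaerobic acceptor can build biofilm chiefly on the bottom, while an empty vector enlarges the ring enough to mask a doubling. Whether E. coli behaves likewise needs checking. Include wild type and mutant without plasmids, each with and without fumarate, to reveal any shift due to the vector or its selection. Before dissolving the dye, photograph every tube from the side and underneath, and compare the fumarate responses of bottom and ring separately.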